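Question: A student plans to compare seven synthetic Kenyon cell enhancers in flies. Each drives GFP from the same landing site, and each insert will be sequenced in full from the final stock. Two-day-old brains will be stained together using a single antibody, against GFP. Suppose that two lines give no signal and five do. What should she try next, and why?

Model answer: A damaged construct is the obvious worry, but sequencing the final stocks deals with that.

What remains is that the object being observed is visible only when the test succeeds. In any such design, failure of the test and disappearance of the object give the same picture. The two lines may have lost their Kenyon cells, or the cells may have taken on another identity. Calling them inactive could thus understate the designs' success and conceal a phenotype. Matched insertions and five positive sister lines cannot show that these particular flies have the cells.

She should co-stain about ten age-matched brains from each negative line for GFP and Dachshund, an independent Kenyon cell marker, alongside a positive line. She must identify the clusters by position, since other neurons also express Dachshund. Normal clusters without GFP justify "no detectable activity at two days". If the clusters lack both signals while other neurons stain, she should report possible cell loss, give brain counts, and classify the line as inconclusive.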